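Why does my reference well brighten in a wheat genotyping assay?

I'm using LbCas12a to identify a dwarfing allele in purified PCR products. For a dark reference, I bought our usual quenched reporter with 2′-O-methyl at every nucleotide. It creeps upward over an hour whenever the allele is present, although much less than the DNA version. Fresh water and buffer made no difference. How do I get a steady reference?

Your Cas12a is probably cutting it. Once activated, LbCas12a can cleave both fully 2′-O-methyl and fully phosphorothioate reporters, which explains why the rise follows the allele.

Switch to locked nucleic acid (LNA) at every nucleotide. Leaving some DNA positions allows slower or more site-selective cleavage. Reports from different labs conflict, and the evidence covers few oligos, so check the new one yourself.

Use 50 nM each of enzyme and guide at 37 °C, with and without 20 nM target. Read the LNA and DNA reporters separately at 200 nM for well over your usual hour. The fraction cut is (F − F0)/(Fmax − F0), where F is the reading with target, F0 is that reporter without target, and Fmax is the same amount of completely digested, identically labeled DNA. You want LNA indistinguishable from zero while DNA surges.

Finally, take timed aliquots from a reaction with 500 nM reporter, heat them at 65 °C for 10 minutes, and run a 20 percent polyacrylamide, 8 M urea gel. Only the full-length band should appear. Retest if you move to crude leaf extracts.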